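After several rounds of purification, you'd think that every pigment in a photosystem sample was part of the machinery. Some carotenoid is just hitching a ride, though, and if one sample carries more, you blame the mutation. Run another gradient and that difference can melt away.

Or watch bacteria in a flow chamber. The trickle that feeds them leaves unattached clumps lying about, and you record those as biofilm until you flush harder. Both times, you've counted the company something keeps.

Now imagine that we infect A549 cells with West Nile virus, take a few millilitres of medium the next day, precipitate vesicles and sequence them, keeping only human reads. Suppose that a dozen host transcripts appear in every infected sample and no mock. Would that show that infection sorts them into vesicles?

Our only evidence of packaging is that things came down together, and that always risks counting passengers. Virions are our stray pigment, our unattached clumps. They may bring host transcripts, which sail through a human-read filter, so we could be inventing a sorting pathway.

You can't flush these passengers away, but they happen to be more fragile to heat than vesicles. So add RNase A to clarified medium, one unit per millilitre, then give it an hour at 56°C. Skip the enzyme and you lose infectivity but keep traces of viral RNA. Spin fifteen minutes at 3,000 × g, and precipitate the supernatant. Mocks get everything too. Check that viral RNA is undetectable and vesicles survive, then look for your dozen again.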